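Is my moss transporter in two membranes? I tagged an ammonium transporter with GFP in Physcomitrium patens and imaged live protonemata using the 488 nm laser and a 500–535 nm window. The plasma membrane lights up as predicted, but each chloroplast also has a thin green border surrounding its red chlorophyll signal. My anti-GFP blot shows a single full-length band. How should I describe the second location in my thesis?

For now, report the plasma membrane and call the borders possible autofluorescence. Chloroplasts can emit in your green window, including at their edges, even though chlorophyll peaks in the red. Your blot shows that the fusion is intact, but cannot tell you what is glowing.

Start with untransformed moss, keeping power, gain and display identical. Then do the most informative test, fluorescence lifetime imaging in the green channel. Compare the borders with your labeled plasma membrane and with the chloroplast interiors. GFP usually has a lifetime of 2–3 ns and the background is usually shorter-lived, but rely on those internal references. If you lack the hardware, use spectral unmixing with GFP and unlabeled moss chloroplasts as standards.

Next, scan excitation and emission for the best ratio of GFP to background and reimage. Borders that vanish while the plasma membrane stays bright, or that lack GFP's lifetime, should be treated as autofluorescence. If they prove to be GFP, use markers or immunogold to separate envelope from neighboring cytosol. Evidence for this artifact is limited and qualitative, so measure its brightness in your moss.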